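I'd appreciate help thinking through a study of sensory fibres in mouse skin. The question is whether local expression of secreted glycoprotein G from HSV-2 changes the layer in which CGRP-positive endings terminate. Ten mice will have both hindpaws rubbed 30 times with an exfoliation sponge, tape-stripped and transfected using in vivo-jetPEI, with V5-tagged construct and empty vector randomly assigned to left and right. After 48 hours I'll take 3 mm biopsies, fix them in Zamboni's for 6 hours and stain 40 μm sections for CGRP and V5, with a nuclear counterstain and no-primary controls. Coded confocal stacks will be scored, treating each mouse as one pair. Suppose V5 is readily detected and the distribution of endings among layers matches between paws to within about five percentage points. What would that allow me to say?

Your score reflects where CGRP-containing fibres last appear relative to the nuclear layers, so I would ask whether the preparation could hide a real shift. Abrasion and stripping can thicken the epidermis and injure endings. Both paws receive this, so it cannot bias one side, but it could force a match if it erased the layers or most intraepidermal fibres. That is unlikely, because these treatments mainly remove stratum corneum, and such destruction would be obvious in your stacks.

The V5 signal could also be background, particularly with a mouse antibody on irritated mouse skin. Your empty-vector paws and no-primary sections test this directly. Secreted protein reaching the other paw could blur the comparison, but the small amount made locally would be enormously diluted on the way.

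You could therefore say that local glycoprotein G expression produced no appreciable change in the layer where CGRP-positive endings terminate at 48 hours in this preparation. With V5 confined to the construct-treated paws, that is an informative negative result rather than failed delivery. Report the paired confidence interval, which sets how large a shift you exclude, alongside the fibre counts. The conclusion does not extend to later times, CGRP-negative fibres or actual HSV-2 infection.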